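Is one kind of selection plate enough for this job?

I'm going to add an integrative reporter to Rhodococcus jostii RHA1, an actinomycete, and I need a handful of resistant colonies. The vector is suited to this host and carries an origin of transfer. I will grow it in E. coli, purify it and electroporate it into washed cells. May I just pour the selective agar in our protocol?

Best answer: Yes. Extra agars earn their place when you first mate an unfamiliar actinomycete with live E. coli. In Streptomyces sp. MC1, for example, mating in the plasmid pSC001 produces clones on casein starch agar and none on soy flour mannitol agar, and the donor strain changes the yield too.

You are delivering purified DNA with an electric pulse. The origin of transfer goes unused, and there is no mating plate or mating partner to choose. Pour your normal selective agar and electroporate as planned.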